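Three days after you deliver a gene editor with the polymer polyethylenimine, the share of edited cells can start falling. The edit is permanent. Probably the edited cells took up the most toxic polymer, and their neighbours outgrow them. So a late count reflects both what you made and what lasted.

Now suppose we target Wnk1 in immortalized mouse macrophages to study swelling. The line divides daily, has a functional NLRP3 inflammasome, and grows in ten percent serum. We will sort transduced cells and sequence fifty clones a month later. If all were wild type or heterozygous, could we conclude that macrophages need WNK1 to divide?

Again we would be counting long after editing, when disadvantaged cells have had time to vanish. Our nulls match those overloaded cells, and we might mistake their absence for a basic requirement in division. But gentler delivery is unlikely to help, because this handicap seems to come from the edit. Losing WNK1 increases ion loss, which promotes NLRP3 activation and probably kills the cell.

So, no. Nulls appear to be selected against when that inflammasome is intact, yet they grow into clones in lines lacking NLRP3, ASC or caspase-1. For our swelling experiment, start with one of those. Screen thirty to forty clones, expect roughly a fifth to be null, and verify them by sequence and blot. Then compare them with control clones from that same parent.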